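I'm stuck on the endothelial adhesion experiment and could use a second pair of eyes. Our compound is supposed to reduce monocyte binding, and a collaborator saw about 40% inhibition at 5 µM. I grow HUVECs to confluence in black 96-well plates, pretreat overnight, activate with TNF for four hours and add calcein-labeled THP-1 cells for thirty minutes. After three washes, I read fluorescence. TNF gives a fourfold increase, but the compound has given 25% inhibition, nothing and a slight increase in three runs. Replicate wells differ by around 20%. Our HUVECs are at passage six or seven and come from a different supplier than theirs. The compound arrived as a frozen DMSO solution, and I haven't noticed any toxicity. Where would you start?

I'd start with the assay noise, especially the washes. With 20% scatter between wells, your three runs could reflect either no effect or a modest one. A fourfold window also means that 40% inhibition of TNF-induced binding is only a 30% drop in raw signal, so ask how your collaborator calculated theirs.

These are the things I'd fix, in order:

- Washing can strip both THP-1 cells and endothelium. Use warm buffer with calcium and magnesium, pipette gently against the wall, avoid vacuum aspiration and inspect the monolayers afterward. Use six to eight wells per condition, skip the edges and remix the THP-1 cells between additions.
- Exposure may differ from theirs. If you change the medium to add TNF, put the compound back in, and match their serum concentration, since protein binding can reduce potency.
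- Saturating TNF can hide partial inhibition. Try 0.1, 1 and 10 ng/mL, then work at a dose giving 50 to 80% of maximal binding.
- The stock may have precipitated or degraded. Warm it, vortex and check for crystals, then compare it with their batch or fresh powder.
- HUVECs vary by donor and drift by passage six or seven. Use passage two to four, ideally from their supplier.

For the next run, test vehicle and 1, 5 and 15 µM compound at a low and a high TNF dose, keeping DMSO constant and checking viability at the top concentration. Include an NF-κB pathway inhibitor such as TPCA-1 at about 5 µM as a positive control, and measure surface VCAM-1 and E-selectin in parallel wells, which avoids the adhesion washes.

If the positive control is erratic too, the assay still needs work. If your compound lowers those markers but not binding, look again at the washes and TNF dose. If the control works cleanly and your compound does nothing, swap cells and compound with your collaborator to find which one carries the difference.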